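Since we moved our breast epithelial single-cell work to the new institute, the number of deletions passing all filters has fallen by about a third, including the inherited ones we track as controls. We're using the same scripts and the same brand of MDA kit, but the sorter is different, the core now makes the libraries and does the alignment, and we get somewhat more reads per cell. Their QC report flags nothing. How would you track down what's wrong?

Losing inherited controls means sensitivity has dropped, and my first suspect is shorter library inserts, which link fewer deletions to nearby SNPs without troubling routine QC. Next come alignment changes, then greater allelic dropout from the new sorting.

Find which filter the lost controls now fail, and compare a few old and new cells. If inserts are shorter, ask the core to match your old size, using leftover MDA product.

Check the BAM headers for changed aligner, reference or trimming, and put new FASTQs through your old alignment. If the controls return, just realign everything.

Misaligned deletion reads can look like reference, and extra depth gives more chances of that. If controls fail on a single reference read on the deletion haplotype, allow one, and recalibrate each cell's support threshold to limit false calls.

If heterozygous SNPs also drop out more, try gentler sorting and less time before lysis. Should it remain unclear, send the core an old MDA product that worked well, which separates their steps from yours.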